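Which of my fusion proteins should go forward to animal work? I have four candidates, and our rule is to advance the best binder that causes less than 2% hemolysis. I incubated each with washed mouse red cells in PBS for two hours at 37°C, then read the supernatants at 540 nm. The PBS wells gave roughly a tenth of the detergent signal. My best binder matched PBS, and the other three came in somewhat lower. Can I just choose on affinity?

Most people would subtract PBS, round the negative values to zero and pass all four. But those negative values suggest that your proteins protect the cells from lysis that occurs in protein-free buffer. PBS would then overstate the background in your sample wells. With a background near a tenth of full lysis, your favorite could exceed 2% and still appear clean.

Rerun the assay before choosing:

1. Make a BSA control in the same buffer for each candidate and dose. Match molarity, adding a mass match if the sizes differ greatly.
2. Incubate these alongside the candidates, PBS and detergent, and take time-zero samples.
3. Compute percent hemolysis from the absorbances as 100 × (candidate − BSA) / (detergent − BSA). Keep PBS as a separate result.
4. Apply your cutoff to those values, then rank the passing candidates by affinity.

If the best binder lands slightly above BSA, check its dose response and compare it with another inert protein before dropping it, since it may merely be less protective. There is no standard correction for your existing plate, because the gap has to be measured with your own cells and plasticware.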